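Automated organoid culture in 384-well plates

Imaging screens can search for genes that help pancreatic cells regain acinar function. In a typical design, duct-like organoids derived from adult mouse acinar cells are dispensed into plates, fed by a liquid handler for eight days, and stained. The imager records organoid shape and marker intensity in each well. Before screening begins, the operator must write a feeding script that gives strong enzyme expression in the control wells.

Script two media, and switch between them on day 4. The first is EGF-free differentiation base with 10 µM dexamethasone and 0.2 µM picropodophyllin, dispensed on days 0 and 2. The second omits both and is dispensed on days 4 and 6. Because robots leave residual liquid, repeat the exchange several times at the switch.

A single medium is easier to automate, but the same drugs that initiate acinar recovery later curb it. Wells exposed throughout still lose ductal and proliferation markers and can pass inspection, so validate the script against Amylase and Cpa1 expression.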